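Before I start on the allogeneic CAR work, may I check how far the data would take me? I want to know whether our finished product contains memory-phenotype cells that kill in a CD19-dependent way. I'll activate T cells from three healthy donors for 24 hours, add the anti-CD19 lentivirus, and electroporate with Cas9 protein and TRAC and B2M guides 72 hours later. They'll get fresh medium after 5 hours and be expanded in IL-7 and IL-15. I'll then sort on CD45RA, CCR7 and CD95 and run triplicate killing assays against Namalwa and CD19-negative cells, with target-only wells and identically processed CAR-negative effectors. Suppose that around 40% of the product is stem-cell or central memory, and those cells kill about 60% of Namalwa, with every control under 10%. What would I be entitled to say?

Your question concerns the finished product, which helps with one obvious worry. Electroporation and editing can stress T cells and shift their differentiation, but they are part of making that product, so any such effect belongs in the measurement. It would matter only if you claimed that editing leaves the cells unchanged.

Could the killing be independent of CD19? Residual TCR alloreactivity or NK-like activity would have to explain a gap of over 50 percentage points, yet identically processed CAR-negative effectors kill under 10%. CAR cells also spare the CD19-negative targets. If those are an unrelated line, they could simply be harder to kill, but that is an unlikely explanation alongside the CAR requirement. CD19-knockout Namalwa would tighten the point.

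You would be entitled to say that, in these three donors, about 40% of the product has a stem-cell or central memory surface phenotype, and that those cells kill Namalwa in vitro in a CAR-dependent, CD19-dependent manner, reaching about 60% at your stated effector ratio and time. Report the CAR-positive and knockout frequencies in the sorted fractions alongside this. Keep the words "memory phenotype", since self-renewal and persistence would need their own experiments.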